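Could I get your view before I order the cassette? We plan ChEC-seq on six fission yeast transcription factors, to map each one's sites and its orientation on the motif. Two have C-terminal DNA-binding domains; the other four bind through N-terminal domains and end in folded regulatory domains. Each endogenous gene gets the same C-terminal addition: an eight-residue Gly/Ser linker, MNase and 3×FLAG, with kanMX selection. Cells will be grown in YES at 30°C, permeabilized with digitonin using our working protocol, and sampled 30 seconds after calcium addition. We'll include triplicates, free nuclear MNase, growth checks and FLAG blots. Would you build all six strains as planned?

The enzyme first has to sit harmlessly in growing cells, and it should, since free calcium in the nucleus is far too low to activate MNase. Your growth checks and blots will catch gross damage from tagging. Getting calcium through the fission yeast wall and membrane could matter at 30 seconds, but you already have a working digitonin protocol. Cutting by unbound fusion protein will favor open promoters, which your free nuclear MNase reasonably accounts for.

What holds my attention is where the nuclease sits once the factor binds. Eight Gly/Ser residues span about three nanometers fully stretched, and usually much less. On the two factors with C-terminal binding domains, that keeps MNase close to one side of the motif, favoring the lopsided cutting that reveals orientation. On the other four, the same tether starts from a folded regulatory domain whose position relative to DNA is unknown. If that domain faces away, MNase may seldom reach the adjacent helix. Recovering a short fragment requires two nearby cuts, so those sites could largely vanish from the library, leaving mostly background. The strains would still grow and blot normally, and all three replicates could agree.

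That is a risk rather than a certainty, because flexible stretches between the domains may supply enough reach. Nor is a longer linker an automatic cure, since it could restore site detection while blurring the asymmetry you want. The domain order alone cannot tell you which length serves both aims.

I would therefore order two cassettes, yours and one with a flexible linker of roughly 30 to 40 residues. Build the two C-terminal binders as planned, which I am fairly confident about. Before committing the other four, tag the one with the best known nonpalindromic motif both ways, and compare enrichment over free MNase and cutting asymmetry around aligned motifs. Use the better linker as your starting design for the remaining three, accepting that some may yield sites without a readable orientation.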